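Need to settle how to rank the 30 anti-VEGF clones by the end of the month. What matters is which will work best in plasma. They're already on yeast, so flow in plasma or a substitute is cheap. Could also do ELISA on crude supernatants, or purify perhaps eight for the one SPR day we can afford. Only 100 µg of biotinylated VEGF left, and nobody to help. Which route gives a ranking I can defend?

Rank all 30 by yeast flow in real plasma, then confirm eight by SPR. Flow tests the condition you care about, and SPR checks it independently. I'd skip crude ELISA, which confounds expression with affinity.

Screen at about 1 and 10 nM VEGF, plus no antigen, in buffer and 80 to 90% pooled plasma, using two independent inductions. Choose citrate or EDTA plasma, because heparin binds VEGF165. Incubate 50,000 cells in 200 µL for two hours at 37 °C, then wash cold before adding SA-PE and a display-tag antibody. Rank on display-normalised binding in plasma, with the plasma-to-buffer ratio flagging interference. Include a nonbinder and a common reference clone on every plate, ideally an unrelated VEGF binder that doesn't bind albumin. Concentrated albumin can raise binders' signals in this kind of stain while nonbinders stay flat, masking some interference. That may not hold for yeast in plasma, so check the reference's ratio and judge the others against it.

Then run eight-point plasma titrations, threefold down from 100 nM, on the best ten. Both stages together should take under 30 µg of VEGF. Pilot two clones first, and if plasma clumps the yeast or gives high background, try 50% plasma or heat-inactivated serum. Albumin at 40 mg/mL is the last resort, as it models only part of plasma.

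For SPR, purify the top six plus a middling and a poor clone to test the ranking. Immobilise VEGF at low density and flow monomeric binders over it, since dimeric VEGF can flatter weak clones on yeast. Report clones within twofold as ties.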